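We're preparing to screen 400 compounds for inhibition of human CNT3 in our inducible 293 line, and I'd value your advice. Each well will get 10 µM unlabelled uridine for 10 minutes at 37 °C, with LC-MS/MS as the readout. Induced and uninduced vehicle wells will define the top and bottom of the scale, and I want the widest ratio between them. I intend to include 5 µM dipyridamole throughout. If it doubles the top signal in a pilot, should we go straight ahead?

A quick reading of that pilot would mistake a narrower ratio for a better assay. In these cells, dipyridamole doubles the top but almost quadruples the bottom, so you lose about half your fold window. Set up the screen this way:

1. Replace dipyridamole with 50 nM nitrobenzylthioinosine (NBMPR), mixed into the uridine solution for every well.
2. Keep your planned concentration, time and temperature.
3. Put induced and uninduced vehicle wells on every plate, and track their ratio.
4. Calculate percent inhibition as 100 × (induced vehicle − test well) ÷ (induced vehicle − uninduced vehicle).

Is the switch sure to work? For these cells and conditions, you can rely on the wider ratio. Expect a little over twentyfold, and nearly that with no inhibitor. The reason dipyridamole lifts the control is unknown, but the choice doesn't depend on explaining it. The result isn't established for other doses or incubation times, so if automation forces a change, compare induced and uninduced wells with and without inhibitor again. For the screen you describe, go ahead with NBMPR.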